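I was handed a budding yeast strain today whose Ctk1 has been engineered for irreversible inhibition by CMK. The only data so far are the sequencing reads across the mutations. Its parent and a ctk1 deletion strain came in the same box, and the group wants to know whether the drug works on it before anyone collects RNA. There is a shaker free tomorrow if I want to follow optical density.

What would an unchanged growth curve tell me? Very little. After one dose in broth, substrate phosphorylation can drop within 15 minutes and be partly back by 60–90, about one division later. A day of readings could mostly describe recovering cells. Perhaps they make fresh kinase while the free drug disappears, though that is unproven. A few cells on agar have a large supply of drug and can stay inhibited for days, so I will start there.

1. I will cool molten YPD agar and add 10 mM CMK in DMSO at 1:1,000, giving 10 µM. Control plates get 0.1% DMSO.
2. I will bring all three strains to the same density and spot threefold dilutions side by side, going far enough to see individual colonies.
3. One pair of plates goes at 30°C, with daily photographs for two to three days. Another goes at 16°C, where losing Ctk1 hurts more, and stays until the controls form clear colonies.
4. I will record colony size and the last dilution that grows, comparing each strain with itself on DMSO, since the mutations alone may weaken the kinase.
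5. I will give a log-phase culture 20 µM CMK and immunoblot a Ctk1 substrate for phosphorylation before treatment and at 15 minutes.

Ctk1 is nonessential, so I should not demand an empty plate. Success means smaller colonies on CMK, resembling the deletion, while the parent looks the same with or without drug.

Other labs have had mixed results, so I need to check whether recovery happens in my hands. Extra blot samples at 30, 60 and 90 minutes will cover that. If the RNA experiment outlasts the window, I will try fresh drug every 20–30 minutes, treat the parent identically, and blot again.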